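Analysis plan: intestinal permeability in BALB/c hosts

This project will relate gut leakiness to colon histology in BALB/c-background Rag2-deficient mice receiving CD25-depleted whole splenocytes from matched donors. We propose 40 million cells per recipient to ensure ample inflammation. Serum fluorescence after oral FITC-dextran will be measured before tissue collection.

Dose selection will come first. In specific pathogen-free C57BL/6 Rag2-deficient mice, 20 million such cells cause colitis but 40 million prevent it, through protection requiring abundant conventional CD4 cells, B cells and residual Tregs jointly. Whether BALB/c hosts behave likewise is unestablished.

We will therefore pilot both doses intravenously from one preparation in matched animals, scoring colons blind on day 28 or at earlier humane endpoints. If neither causes disease, we will check depletion and microbiota and try fewer cells. We will keep 40 million only if colitis is definite and no milder. If it is milder, we will use 20 million.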